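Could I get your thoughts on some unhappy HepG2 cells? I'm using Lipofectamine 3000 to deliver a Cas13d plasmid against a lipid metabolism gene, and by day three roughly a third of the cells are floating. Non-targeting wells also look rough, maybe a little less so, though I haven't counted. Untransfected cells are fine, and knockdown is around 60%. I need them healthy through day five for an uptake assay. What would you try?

I'd make the transfection gentler first, since the non-targeting wells are suffering too. In 24-well plates, try 250 and 500 ng of endotoxin-free DNA with 0.75 or 1 µl of Lipofectamine 3000, keeping P3000 at 2 µl per µg. Transfect at about 70% confluence without antibiotics and change the medium after six hours. Collagen I coating helps HepG2 stay attached, including through your assay washes.

Cas13d expression itself is the next suspect, followed by collateral cleavage or a real need for your gene. On the same plate, compare lipid alone, a GFP plasmid, non-targeting and two targeting guides, then count viable cells and measure knockdown on days three and five.

If lipid alone or GFP looks rough, delivery is the problem. If only Cas13d wells suffer, use less plasmid or a weaker promoter. If targeting is clearly worse, try siRNA against the gene, since healthy cells at similar knockdown would point to Cas13d side effects.

Reverse transfecting 10 nM siRNA with RNAiMAX is also my fallback, as it is gentler and usually lasts five days. If you need Cas13d, make an inducible lentiviral line. Either way, normalise uptake to viable cell number.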